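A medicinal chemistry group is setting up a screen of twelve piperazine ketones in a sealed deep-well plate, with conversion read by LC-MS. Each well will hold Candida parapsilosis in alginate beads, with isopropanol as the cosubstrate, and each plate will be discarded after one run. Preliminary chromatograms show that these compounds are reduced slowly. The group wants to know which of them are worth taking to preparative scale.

**Question 1. Which gelling salt should the group try first, and why?**

It should start with zinc chloride. Choosing calcium because zinc seems toxic could make usable substrates look hopeless, since fresh zinc beads can convert sluggish ketones substantially further. Neither a long cure nor an amine in the substrate rules out this benefit. Zinc beads fade faster over repeated cycles, but these plates run once.

The mechanism is untested. The yeast has a zinc-dependent carbonyl reductase that the metal may support, or the gels may differ in permeability. That enzyme also regenerates NADH from isopropanol, so viability may matter little.

**Question 2. How should the wells be prepared?**

Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool. Add 4 g lyophilized cells in 20 mL water and stir for an hour. Drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, aiming for 1.5–2 mm beads. After 12 hours of curing, wash each batch three times in 50 mM Tris, pH 7.5.

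Give each ketone wells of both kinds. Use 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol. Seal the plate and shake it at 30 °C.

**Question 3. What must be checked before choosing hits?**

Read conversion at 2, 4, 8 and 24 hours for every compound. An easy reference ketone cannot stand in for them, because it tends to finish alike in either gel. Add free-cell wells with identical biomass and ketone concentration, so that loading differences are not mistaken for an entrapment effect. Support for zinc comes from one strain with little replication, so repeat promising wells and measure enantiomeric excess before scaling up.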